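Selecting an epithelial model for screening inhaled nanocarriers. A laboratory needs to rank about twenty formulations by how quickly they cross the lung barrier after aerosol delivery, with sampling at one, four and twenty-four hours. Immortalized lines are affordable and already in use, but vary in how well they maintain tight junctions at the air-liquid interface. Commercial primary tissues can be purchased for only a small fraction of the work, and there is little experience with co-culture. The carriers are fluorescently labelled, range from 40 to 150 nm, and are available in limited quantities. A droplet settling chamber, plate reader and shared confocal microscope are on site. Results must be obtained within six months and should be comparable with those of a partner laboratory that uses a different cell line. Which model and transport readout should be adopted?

Adopt Calu-3 at the air-liquid interface, and rank formulations by the cumulative percentage of deposited dose reaching the basal medium, measured on the plate reader. Calu-3 is affordable and usually keeps a good barrier after airlift, which A549 does not.

1. Grow cells on 12-well polyester inserts for 10 to 14 days after airlift, accepting TEER above about 300 Ω·cm². Try 1 µm pores, and check on cell-free inserts that the largest carriers pass.
2. Nebulize a small volume, typically 200 µL, and measure deposition on a spare insert. Move exposed inserts to a clean plate so stray aerosol isn't counted as transport.
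3. Sample at 1, 4 and 24 hours into phenol red-free medium, correcting for withdrawals and using a standard curve for each formulation. Aim for three independent runs.
4. Spin-filter basal samples to detect free dye, recheck barrier integrity, and measure apical and cell-associated fluorescence separately for mass balance.
5. Share a protocol and two reference formulations with the partner, then compare rank order and transport relative to those references.
6. Measure both lines' surface liquid depth at exposure time, by confocal on unrinsed spares. Lines can differ severalfold, and a deeper layer dilutes carriers and lengthens their path, which may slow early passage. If the deeper-layered line lags at 1 and 4 hours but catches up by 24, match depths and retest before attributing the lag to the cells.

Spend the first month piloting three formulations, because passage may be near the detection limit. If it is undetectable, rank by cell-associated signal, reported as uptake. Otherwise reserve the confocal and primary tissues for the best three and one poor performer. If the target is specifically alveolar, hAELVi is the better line.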